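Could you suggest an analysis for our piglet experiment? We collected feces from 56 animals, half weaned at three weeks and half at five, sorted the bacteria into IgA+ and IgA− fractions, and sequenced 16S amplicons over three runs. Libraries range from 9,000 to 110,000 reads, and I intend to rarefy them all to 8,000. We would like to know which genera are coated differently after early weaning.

Save the original read totals before you subsample. Coating scores can depend on how unequally a piglet's two fractions were sequenced, even once both contain 8,000 reads. The direction and size of this effect are unsettled, so measure it in your animals.

1. Calculate rel_depth = log2(raw IgA+ reads / raw IgA− reads), and plot it by weaning group and run.
2. Rarefy, remove sparse genera, and calculate index = −(log pos − log neg)/(log pos + log neg), using relative abundances plus a pseudocount.
3. Test rel_depth and run by PERMANOVA on Euclidean distances between index profiles. Test weaning after both, permuting within runs.
4. For each genus, fit index ~ weaning + rel_depth + run + sex, adding sampling age if it varies. Control the false discovery rate and bootstrap the hits.

Report the weaning effects with and without rel_depth, and distrust any that disappear when it is included. If the groups barely overlap in rel_depth, you will need to resequence to comparable depths or describe the comparison as confounded.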